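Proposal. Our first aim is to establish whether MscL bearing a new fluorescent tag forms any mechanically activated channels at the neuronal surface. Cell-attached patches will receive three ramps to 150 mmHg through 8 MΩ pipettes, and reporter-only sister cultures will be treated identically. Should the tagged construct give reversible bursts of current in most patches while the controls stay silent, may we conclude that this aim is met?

Review. With three ramps, you sample only the earliest loading of an intact structure. Anything that initially absorbs force can inflate a sensor's threshold and disguise differences between sensors. For MscL in neurons, early cycles often evoke partial responses at much the same pressure across variants, probably because the cytoskeleton resists stretch. A mutation's effect emerges only in the full responses that come with repetition.

Your bursts may well be partial responses. For that to mislead, however, your conclusion would have to depend on the threshold, and you ask only whether current can be evoked. Resistance to stretch could conceal working channels, but it could not create a current confined to cells carrying the construct. The supposed result would meet the aim, so proceed with three ramps.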